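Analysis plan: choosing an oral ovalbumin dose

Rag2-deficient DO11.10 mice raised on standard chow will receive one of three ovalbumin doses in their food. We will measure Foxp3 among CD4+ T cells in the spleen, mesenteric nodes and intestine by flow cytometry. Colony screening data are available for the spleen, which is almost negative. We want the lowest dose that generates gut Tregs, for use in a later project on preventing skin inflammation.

Doses will be judged against untreated mice for the same tissue and base diet. Without any ovalbumin, this strain can have a higher intestinal Foxp3+ percentage than wild type, despite essentially no thymic and very few splenic Tregs. Wild-type lamina propria is typically at 10–30%, so a splenic baseline could make an inactive dose look effective.

1. We will sample untreated transgenic and wild-type mice, covering thymus, spleen, mesenteric nodes, small intestinal epithelium and the lamina propria of both intestines. Evidence for the background is limited and laboratories disagree, so our own measurements will set the baseline.

2. Litters will start on chow or purified casein diet before weaning, with an ovalbumin-free group on each. Cross-reactive food or microbial antigens probably drive the background, and we expect purified diet to reduce it without removing it.

3. For each mouse, Treg number will equal total CD4+ T cells multiplied by the Foxp3+ fraction. The dose effect will be the fed mean minus the matched untreated mean, reported with confidence intervals for both number and percentage. A large fraction can represent few cells.

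4. We will accept background cells as real if they carry the transgenic receptor, are absent from the thymus and decline on purified diet.

5. Origin will not be assigned from Helios, Neuropilin-1 or Treg-specific demethylation, since background cells can resemble thymic Tregs on all three. We will rely on the thymus itself, with CD101 as support only.

6. Before calling an increase new conversion, we will deplete existing Tregs in a cohort carrying a Foxp3-driven diphtheria toxin receptor, confirm gut depletion and then feed antigen.

7. Candidate doses will be tested by ovalbumin skin challenge, because background Tregs need not protect.

We will select the lowest dose that both raises Treg numbers and reduces inflammation relative to its matched control.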